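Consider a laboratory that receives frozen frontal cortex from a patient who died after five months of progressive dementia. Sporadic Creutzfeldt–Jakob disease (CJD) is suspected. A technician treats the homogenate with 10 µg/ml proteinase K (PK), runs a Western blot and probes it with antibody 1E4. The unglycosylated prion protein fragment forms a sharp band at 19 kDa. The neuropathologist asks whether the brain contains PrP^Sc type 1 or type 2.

By convention, a 21 kDa fragment denotes type 1 and a 19 kDa fragment denotes type 2. Nevertheless, this blot establishes neither. After only 5–10 µg/ml PK, 1E4 can detect a 19 kDa band in type 1 brain and in brain whose abnormal PrP is mostly protease-sensitive. Underdigestion can therefore make the apparent fragment about 2 kDa smaller, although one would expect it to leave longer pieces. The type must be read from the band that persists above 25 µg/ml.

1. Incubate equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Treat known type 1, type 2 and non-CJD brain identically. Probe parallel blots with 1E4 and 3F4.
3. Identify the doses at which these controls give 21 kDa, 19 kDa and no signal, respectively. Assign types only in this range, normally 50 µg/ml or more.
4. Trace the patient's band through the series. A lasting 19 kDa band that 3F4 also detects supports type 2. Replacement by 21 kDa supports type 1. Suspect a mixture only when both bands persist.
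5. If the signal fades near 25 µg/ml and 3F4 detects nothing, assign neither type. Investigate PK-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, always against non-CJD tissue. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.

Until this is done, report the band size, antibody and digestion conditions, with the type undetermined. Even "provisional type 2" is unjustified.

The shift has been described in very few brains, so its frequency is unknown, and it has not been shown for 3F4 after stringent digestion. Because enzyme activity, buffer and tissue load may move the thresholds, each laboratory should locate them with its own controls.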